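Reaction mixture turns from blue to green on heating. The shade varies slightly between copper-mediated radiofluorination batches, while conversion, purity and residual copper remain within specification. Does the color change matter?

No, a change from blue to green is normal in these reactions. With conversion, purity and residual copper all within specification, slight differences in shade are no reason to change the process or hold a batch.

The color of copper(II) depends on what is bound to it. On heating, pyridine, solvent, water and anions from the eluent exchange around the metal and shift its absorption. Small amounts of yellow or brown byproducts also form, and these make a blue solution look green. Minor differences in moisture, air exposure and heating are enough to alter the shade. The fluoride is present in tiny amounts compared with the copper, so the color tells you about the bulk reagents and very little about the labeling itself.

I'd describe the expected appearance in the batch record as "blue to green on heating, shade may vary" and keep it as an observation. Making it an acceptance criterion would only generate deviations on good batches. If you have a hot cell camera, a few pictures of successful runs under the same lighting make a useful reference for new operators.

It would only deserve a closer look if a run were clearly different, such as turning brown immediately or forming an unusual heavy precipitate, especially with falling conversion. In that case, check the amount of base in the eluent and the drying step, then try a fresh portion of copper reagent. The formulated product should still meet its usual clear, colorless specification. Otherwise, keep the copper reagent tightly capped in a desiccator and carry on as you are.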